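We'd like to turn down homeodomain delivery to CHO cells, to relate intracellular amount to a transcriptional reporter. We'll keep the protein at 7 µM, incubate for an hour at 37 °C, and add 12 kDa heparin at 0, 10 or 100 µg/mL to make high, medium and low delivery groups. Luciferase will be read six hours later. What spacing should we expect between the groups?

You are using a binder as a dimmer, and that binder has several attachment points per molecule. Such agents needn't act in one direction. In abundance they keep their targets apart and occupied, but in short supply they can knit them into particles with an entry route of their own.

At about three proteins per chain, your 100 µg/mL provides ample sites and should nearly shut off uptake. Your 10 µg/mL leaves roughly eight proteins competing for each chain. The "medium" group could therefore contain the most protein, scrambling your response curve. The reporter needn't reveal this, since extra protein may remain in endosomes.

I wouldn't count on even the order of the groups. Long heparin with protein in surplus can lift uptake severalfold, probably because large complexes are endocytosed, although low doses suppress uptake of another cationic peptide for unknown reasons. Measure uptake after trypsin at 0, 3, 10, 25, 50, 75 and 100 µg/mL, with light scattering on the mixtures. An increase due to aggregates should coincide with particles, reverse when both treated and control cells are at 4 °C, and disappear with a 20-residue fragment. Choose your medium and low settings from doses that measurably reduce uptake and show no aggregates.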